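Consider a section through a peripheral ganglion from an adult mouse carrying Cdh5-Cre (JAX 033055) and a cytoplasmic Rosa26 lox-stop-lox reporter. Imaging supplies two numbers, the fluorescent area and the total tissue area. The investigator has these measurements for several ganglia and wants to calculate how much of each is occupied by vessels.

A cell fluoresces if Cre ever excised the stop cassette in that cell or an ancestor. The image therefore records the promoter's history. Ignoring overlap and background, we can write:

Reporter area ≈ E + B + fN.

Here E is labeled endothelial area, B is labeled blood-lineage area, N is neuronal area and f is the fraction of neurons recombined.

Equating fluorescence with vessels requires both B and fN to be negligible. For this strain, f is near zero in sympathetic stellate ganglia but near one in nodose and lumbar dorsal root ganglia, probably reflecting passing embryonic Cdh5 activity. Because sensory cell bodies are large, fN can exceed E.

Two measurements follow. First, estimate f as reporter-positive NeuN cells divided by all NeuN cells, for each ganglion type in several untreated adults. Vessels and reporter-negative littermates serve as controls. Second, calculate vascular fraction as the area of CD31-positive tubes divided by tissue area.

Alternatively, Tie2-Cre (JAX 008863) removes the neuronal term in dorsal root ganglia, although B remains. These expectations rest on sparse evidence, so measure f in each new cross.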